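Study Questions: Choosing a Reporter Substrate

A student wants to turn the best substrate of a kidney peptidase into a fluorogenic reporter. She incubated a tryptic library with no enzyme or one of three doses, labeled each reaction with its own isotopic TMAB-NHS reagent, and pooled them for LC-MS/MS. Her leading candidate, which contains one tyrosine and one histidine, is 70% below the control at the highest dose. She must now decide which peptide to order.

Question 1. Does the 70% decrease justify ordering her leading candidate?

Answer. It does not. TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys, moving signal away from the expected mass. Each tag is prepared separately, so the fraction lost, f, can vary by channel. The observed ratio equals the true ratio × (1 − f_enzyme) / (1 − f_control), so her decrease could be partly chemical.

Question 2. How should she rebuild her shortlist?

Answer. She should search for iodinated Tyr and His (+125.897 and +251.793 Da) and cyanylated Cys (+24.995 Da), then exclude all peptides containing those residues, perhaps half the library. Unmodified forms go too, since they are depleted whether or not side products are detected. Among the rest, she should choose peptides that fall with dose, lose at least 60% at the top dose, and behave likewise after tags are reassigned.

Question 3. Is the original candidate therefore a poor substrate?

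Answer. It remains untested. A label-free assay of the synthetic peptide would settle the matter.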